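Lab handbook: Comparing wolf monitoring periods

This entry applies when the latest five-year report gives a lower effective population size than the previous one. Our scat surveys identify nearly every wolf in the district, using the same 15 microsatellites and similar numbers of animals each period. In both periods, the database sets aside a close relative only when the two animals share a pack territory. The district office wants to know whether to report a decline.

A hasty report might wrongly blame the decline on kin removal. That can depress sibship estimates in densely sampled populations when it reaches beyond a territory, but ours stops at the boundary in both periods. Compare them as usual.

1. Keep the existing filter, because it already matches territory scale.
2. Use identical COLONY settings, so the estimates remain comparable.
3. Examine both confidence intervals, because small differences may be noise.
4. Report a clearly supported drop as a decline, adding pack counts as a rough independent check.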